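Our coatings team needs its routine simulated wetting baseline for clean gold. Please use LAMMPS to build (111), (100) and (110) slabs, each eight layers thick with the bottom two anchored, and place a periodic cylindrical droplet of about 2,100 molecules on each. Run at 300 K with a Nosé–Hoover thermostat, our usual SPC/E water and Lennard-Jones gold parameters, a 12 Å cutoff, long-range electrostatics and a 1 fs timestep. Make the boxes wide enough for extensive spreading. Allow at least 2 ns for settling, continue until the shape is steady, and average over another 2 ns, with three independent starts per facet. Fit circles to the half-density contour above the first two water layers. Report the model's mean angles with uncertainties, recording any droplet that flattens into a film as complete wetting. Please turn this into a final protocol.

The three facets share a water model, force field and droplet size, but eight layers does not give them the same thickness. The (111) slab spans about 16.5 Å and the (110) slab only about 10 Å, so I wonder whether missing gold could make (110) look less wettable. A ninth layer would lie about 11.5 Å below the surface, however, and water sits another 2 Å or more above it. That is beyond the cutoff, so extra layers would add no attraction.

The periodic length will also vary slightly to fit each lattice, but a cylinder's straight contact lines make its angle fairly insensitive to that. Direction matters more on (110), where spreading across the atomic rows could be slower than spreading along them. Settling to a steady shape from three starts gives reasonable protection, though I cannot entirely exclude pinning.

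Strong attraction might leave too little liquid above the first two layers for a circle fit. I cannot predict that without the parameter values, but wide boxes and the complete-wetting category already cover it. The missing metal polarization would matter for predicting real gold, whereas this baseline reports the model's own angles.

I would run the protocol as specified. Build the three eight-layer slabs with the bottom two layers anchored, in boxes wide enough for extensive spreading, and add periodic cylinders of about 2,100 SPC/E molecules. Use the usual gold parameters, a 12 Å cutoff, long-range electrostatics, a 1 fs timestep and Nosé–Hoover at 300 K. Settle three independent starts per facet for at least 2 ns and until steady, then average for another 2 ns. Fit the half-density contour above the first two water layers, and report each facet's mean and between-run uncertainty, noting the cylinder direction on (110) and recording films as complete wetting.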